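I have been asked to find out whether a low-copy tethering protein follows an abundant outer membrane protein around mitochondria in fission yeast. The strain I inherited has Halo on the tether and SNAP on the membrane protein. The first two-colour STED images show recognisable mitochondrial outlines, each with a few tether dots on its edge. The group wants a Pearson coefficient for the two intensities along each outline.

Those dots tell me where the tether lives, but their spacing largely reflects chance. Only some tags carry dye, and STED collects few molecules and photons per spot, so noise would drag my coefficient towards zero. I will move Halo, which usually labels more densely than SNAP, to the membrane protein and image that by STED. I will fuse the tether to GFP, record it confocally first, and correlate both channels along the STED outline. That limits me to roughly 250 nm resolution. GFP's advantage rests on observed signal quality, so I will pilot it in my dimmest cells.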